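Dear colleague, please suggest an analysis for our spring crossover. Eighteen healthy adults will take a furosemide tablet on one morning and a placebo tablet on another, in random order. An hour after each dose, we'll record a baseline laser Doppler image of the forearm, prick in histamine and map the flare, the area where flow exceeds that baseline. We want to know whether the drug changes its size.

The standard analysis compares drug and control flares directly, and it misleads when an injected pretreatment adds a flare of its own. Intradermal furosemide does so in healthy forearms, where 1 mg roughly doubles saline's area without itch or swelling. Labs' results vary, so those injecting it should image it alone. Your volunteers swallow it, however, so there is no pretreatment injection site to flare. Calculate furosemide minus placebo for each person, allow for visit order as in any crossover, and report the mean difference with its confidence interval.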